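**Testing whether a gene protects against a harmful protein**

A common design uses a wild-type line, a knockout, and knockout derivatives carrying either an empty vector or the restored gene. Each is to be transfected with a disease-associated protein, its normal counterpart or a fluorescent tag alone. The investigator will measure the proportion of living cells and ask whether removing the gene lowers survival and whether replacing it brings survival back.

A ratio removes whatever its numerator and denominator have in common. If a control plasmid harms one line, dividing by it removes real toxicity and can conceal a real rescue.

This happens in immortalised SerpinB2-knockout mouse fibroblasts 48 hours after lipofection. Unlike wild-type cells, they are damaged to a similar degree by normal and expanded huntingtin exon 1. With an empty GFP vector on board, they are also damaged by an mCherry-only plasmid that rescued cells tolerate.

For any other gene, cell type or delivery system, the controls must be tested directly. Set up wells with transfection reagent alone for every line and derivative. Verify that transfection is comparable and efficient enough to expose cell loss. At the final time point, score all cells, floating ones included, and compare each control with those wells. This reveals a harmful control without explaining it.

When the control is harmless in every line, retain it as the better matched denominator. Otherwise, divide each construct's viability, including that of the controls, by its own line's reagent-only viability before comparing lines.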